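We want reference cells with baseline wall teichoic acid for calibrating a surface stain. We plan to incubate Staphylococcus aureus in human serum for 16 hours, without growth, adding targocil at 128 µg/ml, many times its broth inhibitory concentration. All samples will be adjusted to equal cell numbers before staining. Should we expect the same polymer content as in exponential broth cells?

Unequal cell recovery is the obvious worry, but your adjustment deals with it. My concern is that sensitivity in one environment is being used to certify a standard made in another. Artificial conditions often make organisms seem easier to subdue. Some wheat withstands bunt fungus outdoors but loses to it in greenhouses, probably owing to lengthy chilling beforehand. Broth likewise flatters your inhibitor, so your baseline would be too high.

Expect D-alanylated teichoic acid to remain above broth levels with targocil. Why this export inhibitor falls short is unknown, but blocking the first enzyme, TarO, prevents the rise. Prepare separate batches with tarocin A1 at 64 µg/ml and tunicamycin at 128 µg/ml. Before calibrating, compare extracts with broth and serum-only controls, using alcian blue-stained native gels and an enzymatic D-alanine assay.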